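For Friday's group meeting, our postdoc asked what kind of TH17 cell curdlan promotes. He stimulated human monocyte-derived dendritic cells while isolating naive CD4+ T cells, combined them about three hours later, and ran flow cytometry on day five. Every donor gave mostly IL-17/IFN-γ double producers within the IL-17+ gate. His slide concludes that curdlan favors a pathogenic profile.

Combining the cells on the same day is customary, but it starts the T cell response before dectin-1 has driven TGF-β activation, which takes many hours and curbs IFN-γ. Every donor shares that bias, so their agreement cannot exclude it.

He should prime each donor's dendritic cells for both 3 h and 48 h, adding active TGF-β1 (20 ng/ml) to extra 3 h co-cultures. If both longer priming and supplementation make double producers a minority of IL-17+ cells, his schedule likely explains the profile. Meanwhile, the slide must specify “after 3 h of priming.”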